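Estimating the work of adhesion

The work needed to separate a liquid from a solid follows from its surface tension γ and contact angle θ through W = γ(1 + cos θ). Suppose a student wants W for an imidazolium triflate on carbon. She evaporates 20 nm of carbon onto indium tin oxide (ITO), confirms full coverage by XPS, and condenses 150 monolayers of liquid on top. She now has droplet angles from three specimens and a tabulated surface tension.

The calculation must wait until she knows which solid lies under the droplets. Ionic liquids can lift evaporated carbon, sometimes by about 100 monolayers, and her spectrum predates the liquid. She should examine the gaps by SEM at 20,000–100,000× for ITO grains and retracted carbon. If these appear, her angles describe an altered surface and probably underestimate W, by an unknown amount shared across specimens. She must then repeat at lower doses, such as 25 and 50 monolayers, inspect again, and calculate W only from a dose that leaves the coating whole.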